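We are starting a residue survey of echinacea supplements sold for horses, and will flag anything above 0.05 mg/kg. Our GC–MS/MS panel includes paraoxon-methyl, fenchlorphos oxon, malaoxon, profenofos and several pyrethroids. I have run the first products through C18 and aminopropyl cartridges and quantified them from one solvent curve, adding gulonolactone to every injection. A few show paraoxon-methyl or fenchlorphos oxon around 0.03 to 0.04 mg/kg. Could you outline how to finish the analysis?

Treat those products as possible exceedances. Those two oxons can show roughly half their actual concentration when botanical extracts are measured against a solvent curve. Adding gulonolactone everywhere does not guarantee equal responses, and its combination with matrix may even create the suppression. This runs opposite to the familiar enhancement of organophosphates, and good precision and ion ratios will not expose it.

1. Mark for requantification every product with either oxon above about 0.025 mg/kg. Use doubling only as a temporary guide, and do not extend it to malaoxon or other oxons. The evidence is too narrow to supply a correction factor for echinacea.
2. Keep your cleanup as the starting point, eluting the aminopropyl with ethyl acetate. Switching to PSA or bare silica can introduce large losses.
3. For each distinct formulation, make solvent standards, post-cleanup spikes and pre-extraction spikes equivalent to 0.025, 0.05 and 0.10 mg/kg. Run triplicates both with and without gulonolactone, and check linearity at the low end.
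4. Subtract the unspiked responses and call the three results A, B and C, respectively. B/A − 1 is the matrix effect, C/B is preparation recovery, and R = C/A is apparent recovery. Poor B/A means the calibration or protectant needs changing, while poor C/B means the preparation does.
5. Accept an analyte only when R is 70–120% and RSD is no more than 20% in the conditions you will use. Profenofos and some pyrethroids may do better with protectant, so you may need two injections. Revalidate them all if you change it.
6. Move failing analytes to protectant-free injection, matrix-matched calibration or standard addition, which is useful when no blank product exists. Prove the choice with an independent spike at 0.05 mg/kg.

Until then, list failing analytes as not quantifiable, giving measured/R only as an estimate, and do not count those products as below your threshold.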